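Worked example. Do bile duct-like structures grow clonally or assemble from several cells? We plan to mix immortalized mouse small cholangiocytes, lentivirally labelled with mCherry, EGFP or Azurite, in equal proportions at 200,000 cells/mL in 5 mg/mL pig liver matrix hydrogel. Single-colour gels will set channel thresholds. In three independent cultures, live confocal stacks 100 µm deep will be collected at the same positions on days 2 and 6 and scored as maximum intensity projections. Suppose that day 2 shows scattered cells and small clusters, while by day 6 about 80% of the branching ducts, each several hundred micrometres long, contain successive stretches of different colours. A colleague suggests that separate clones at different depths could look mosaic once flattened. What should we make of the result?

A duct grown from one labelled cell should carry one colour, because the integrated label is inherited. Successive colours along a continuous duct therefore imply several founders, provided that the continuity and the colours are real.

The colleague's concern can be sized from the seeding density. At 200,000 cells/mL, a stack 100 µm deep initially contains about 20 cells per square millimetre, roughly 200 µm apart in projection. As these grow into long structures, some will cross at different depths. However, crossings usually appear as two outlines with a local patch of overlapping colour. To imitate successive stretches of one duct, separate clones would have to line up end to end, with matching direction and width, while remaining apart in a slab only a few duct diameters thick. That could explain occasional cases, but hardly 80% of ducts. The original optical sections are also available to resolve any doubtful junction.

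Colour misassignment is similarly unconvincing. The populations are labelled before mixing, and the single-colour gels account for bleed-through. Silencing of a reporter would leave a dark stretch without switching it to another colour.

The result should be read as showing that most ducts assemble from several founder cells or clusters, consistent with scattered cells on day 2 giving way to connected structures at the same positions on day 6. Proliferation probably contributes too, with each coloured stretch representing local clonal growth that has joined its neighbours. The remaining 20% need not all be clonal, since two random founders share a colour one time in three.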